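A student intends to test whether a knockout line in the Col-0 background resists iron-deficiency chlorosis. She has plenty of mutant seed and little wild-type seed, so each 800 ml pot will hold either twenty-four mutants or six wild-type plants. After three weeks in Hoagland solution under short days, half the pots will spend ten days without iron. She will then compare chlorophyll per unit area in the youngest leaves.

Question 1. If the starved mutants turn out greener, can she credit the mutation?

She cannot. Each mutant would have about 33 ml of solution and each wild-type plant about 133 ml. Crowding by itself reduces yellowing in iron-starved Col-0, so her layout could make an ordinary line look resistant.

Question 2. What should she do about manganese and zinc?

She should supply both at the normal full concentration in every pot. Their accumulation is responsible for part of the chlorosis, which becomes milder when they are diluted together. Giving the mutant pots extra would not repair the design, because the lower leaf levels of these metals in crowded plants are not a proven cause of the greener colour.

Question 3. How should she arrange the experiment?

Both genotypes need the same volume per plant, within 100–400 ml. She should put six plants in every pot, with or without iron, renew all pots on the same days, and use several pots per genotype and treatment as replicates.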